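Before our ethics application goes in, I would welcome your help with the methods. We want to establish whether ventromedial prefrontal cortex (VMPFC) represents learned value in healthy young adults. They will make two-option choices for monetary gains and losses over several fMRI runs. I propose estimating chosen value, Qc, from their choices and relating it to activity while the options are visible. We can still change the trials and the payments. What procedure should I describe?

The standard analysis enters Qc alone and reads its effect as value coding, which overlooks the fact that confidence rises with it. In young adults giving ratings during gain and loss learning, confidence is the better predictor of VMPFC activity. Once it is included, Qc has no clear average effect, and only small anterior and ventral patches retain one. Build your application around measuring both and fitting them together.

Describe trials with 1.5–3.5 seconds of option viewing, a gap of 0.5–3 seconds with the options hidden, and then the button mapping. Between choice and feedback, participants should report the probability that they picked the better option. Offer 50% to 100% in 5% increments, and randomise the cursor's starting position.

In the payment section, add a bonus for honest ratings on one random trial per run. Draw r between 50% and 100%. When the rating reaches r, pay 5 game euros (€0.30 each) for a correct choice. When it falls below r, pay that amount with probability r.

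For the analysis, z-score Qc and confidence within participant and run. Standardise across conditions, which retains the higher confidence people have for gains. Enter both as modulators of one option-viewing regressor, and disable serial orthogonalisation so that each coefficient reflects a unique contribution.

Try this first on a pilot or an existing rated dataset. Inspect collinearity, then fit Qc with and without confidence in a single independent VMPFC mask, with the remaining regressors unchanged. Test the joint coefficients against zero and against each other with a paired t-test.

Although the comparison leaves the region's actual computation undecided, it determines what you can report. Commit to claiming value beyond rated confidence if Qc remains significant. If Qc fails and confidence is stronger, report better prediction by ratings without excluding value. Otherwise, extend the sample or redesign the task.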